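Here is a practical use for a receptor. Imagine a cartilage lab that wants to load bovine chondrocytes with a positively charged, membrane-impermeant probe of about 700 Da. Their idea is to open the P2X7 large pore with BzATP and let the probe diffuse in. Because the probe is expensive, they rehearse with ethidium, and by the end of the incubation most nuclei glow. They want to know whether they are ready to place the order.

They need one more experiment. Their plan relies on the canonical pore, which passes cations approaching 900 Da, but ethidium can also get into cells that are far more selective. A dish full of bright nuclei may still shut out anything bulkier.

So have them rehearse with TO-PRO-3 too. It is larger, 671 Da as the salt against 394 for ethidium bromide. Put the dyes in separate wells of chondrocytes and of known pore-forming cells, and compare vehicle, BzATP, and BzATP with a selective blocker. Photograph every few seconds over at least twenty minutes. Among attached cells, ask how many rise above the vehicle background and how soon. Ethidium that arrives well behind the control is a warning the final count would miss.

If the blocker prevents otherwise clear uptake of both dyes, trying the probe is reasonable, although charge also matters and its entry needs checking directly. If TO-PRO-3 reaches only the control, even with longer stimulation, they have no evidence of the pore their delivery scheme requires.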